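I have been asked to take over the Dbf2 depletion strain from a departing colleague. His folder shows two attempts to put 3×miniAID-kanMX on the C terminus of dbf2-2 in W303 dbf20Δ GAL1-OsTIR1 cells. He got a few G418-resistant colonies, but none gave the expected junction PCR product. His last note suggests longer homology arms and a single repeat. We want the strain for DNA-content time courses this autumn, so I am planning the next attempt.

Better targeting will not help me if the correct product is dead. In this background, dbf2-2 tolerates neither one nor three C-terminal miniAID repeats, even with no auxin and OsTIR1 uninduced. That would explain his colonies, which are probably mistargeted.

What I need to change is the recipient. Dbf2 helps free Cdc14 from the nucleolus, and dominant CDC14-TAB6-1 loosens that tether enough to support the tagged strain. I will cross it in and sequence it first. Then I can reuse his three-repeat cassette, select on YPD with G418 at 25°C, and confirm both the junctions and the temperature-sensitive mutations.

At 30°C, good clones should grow on YPD and on 2% raffinose plus 1% galactose, but stop when I add 0.1–0.25 mM auxin to the latter. I will freeze independent clones and time depletion by western blot.

For the DNA profiles, all my controls need the bypass, and I should expect some rebudding. I also cannot assume that wild-type DBF2 or DBF20-positive strains need this rescue, since that has not been established.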